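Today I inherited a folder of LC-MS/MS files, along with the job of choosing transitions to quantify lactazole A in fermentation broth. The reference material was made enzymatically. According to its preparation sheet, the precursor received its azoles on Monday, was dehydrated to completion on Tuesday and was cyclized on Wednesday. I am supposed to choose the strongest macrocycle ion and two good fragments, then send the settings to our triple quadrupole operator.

Tuesday's step worries me. With no macrocyclase present, all five free serines should have reacted despite the preinstalled azoles. The strongest macrocycle is therefore probably Dha4-lactazole, 18 Da below native, and transitions based on it would miss my analyte.

I will extract m/z 692.20 for that doubly charged ion, alongside 701.20 for native and 710.21 for one missing dehydration. Combining Tuesday's and Wednesday's steps would only favor 710.21. I need reference material made with all enzymes present from the outset, verified against authentic compound, before I choose fragments.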